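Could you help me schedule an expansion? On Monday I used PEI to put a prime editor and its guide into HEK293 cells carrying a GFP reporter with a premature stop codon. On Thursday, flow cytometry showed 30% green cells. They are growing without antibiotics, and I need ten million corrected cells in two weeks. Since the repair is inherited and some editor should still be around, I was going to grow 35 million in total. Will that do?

Your green cells mostly come from those that took up the most PEI and DNA. That load probably makes them die or lag, so expect their share to fall after 72 hours even if the repair is harmless.

If they lose d doublings, a fraction p becomes p/[p + (1 − p)2^d]. One lost doubling would take you from 30% to about 18%, requiring roughly 57 million cells. The evidence is limited and toxicity is unproven, so measure your own loss.

1. Read GFP every three days until it levels off. Divide ten million by that late fraction to size the expansion.
2. Sort green and dark cells and let them recover. Mix green cells 1:1 with dark cells and, separately, with parental cells. Stable ratios over twelve days implicate delivery.
3. Try gentler reagents and choose by late yield, expecting some loss to remain.
4. If you still fall short, integrate editor and guide using piggyBac, with P2A-linked puromycin resistance and continuous selection. Use CAG, because an integrated CMV editor can underperform transient delivery. If editing is low after a week, check editor expression before redesigning the guide.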